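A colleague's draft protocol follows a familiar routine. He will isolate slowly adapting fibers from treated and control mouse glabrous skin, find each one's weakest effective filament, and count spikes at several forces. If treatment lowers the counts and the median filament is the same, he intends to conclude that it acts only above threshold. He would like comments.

Most people would start by comparing those medians too. Yet firing can decline in this preparation while medians match, and discrete filaments leave room for an unseen shift. Although only scant, indirect mouse evidence suggests that shifts get missed, a tie cannot establish equivalence. He should add a continuous, feedback-controlled ramp, which detects raised thresholds in these fibers: 0 to 100 mN across 10 seconds, scoring the first spike's force. His conclusion belongs in the paper only if the treatment difference's confidence interval, within each fiber class, excludes a meaningful shift.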